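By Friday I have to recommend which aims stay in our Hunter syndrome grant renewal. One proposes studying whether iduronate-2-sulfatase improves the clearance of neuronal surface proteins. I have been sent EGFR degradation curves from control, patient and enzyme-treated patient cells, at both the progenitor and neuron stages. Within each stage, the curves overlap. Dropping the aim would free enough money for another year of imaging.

I cannot justify cutting it from EGFR alone. Neurons can clear that receptor while retaining the raft-dependent coxsackievirus and adenovirus receptor, CAR, so these curves could miss both a defect and its correction. I will request ligand-triggered time courses for both receptors in all three neuronal groups, comparing receptor/actin as a percentage of baseline. Progenitors cannot substitute, because they may clear both. If CAR persists and enzyme restores its loss, the aim has support. The precedent is slight and from another disease, so I will recommend keeping the aim provisionally, pending that test.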